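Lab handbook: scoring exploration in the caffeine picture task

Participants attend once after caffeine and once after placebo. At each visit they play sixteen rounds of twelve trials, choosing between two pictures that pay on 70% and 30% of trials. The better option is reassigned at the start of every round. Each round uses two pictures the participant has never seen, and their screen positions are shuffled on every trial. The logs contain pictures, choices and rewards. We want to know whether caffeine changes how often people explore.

Use the ordinary proportion of lower-value choices. That score becomes misleading when a long-favoured option stays on offer after its reward odds reverse. Habit then outlasts value relearning, and returns to the old favourite get counted as exploration. Here every round brings new pictures, so no old favourite survives the reassignment, and no adjustment for it is needed.

1. Code each choice by picture, and remove missed responses. Rewards belong to pictures, and shuffling positions prevents a preferred hand from consistently favouring either one.

2. Reset both values to 0.5 at the start of each round, coding rewards as 1 or 0. Participants have no experience of either picture, so there are no learned values to carry forward.

3. Fit the usual learning model. Update the chosen picture with Q ← Q + α(r − Q), where r is the reward and α is the learning rate, and use P(A) = logistic(β[Q(A) − Q(B)]). Fit all rounds of a visit together, because twelve trials are too few for stable estimates.

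4. Extract the values held just before each choice. Values taken afterwards contain an outcome that the participant had not yet seen.

5. Exclude ties, including the first trial of each round, because neither picture is then valued lower. Divide the number of lower-value choices by the number of remaining trials, and keep that denominator in the results table.

6. Simulate the fitted model and compare its learning curves with the observed ones. The score depends on the fitted ranking of the pictures, so a poor fit can mislabel choices.

7. Compare caffeine with placebo within participants, accounting for visit order, since practice may affect performance. Report the difference in exploration scores with its confidence interval, and give β alongside it as a summary of choice consistency.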